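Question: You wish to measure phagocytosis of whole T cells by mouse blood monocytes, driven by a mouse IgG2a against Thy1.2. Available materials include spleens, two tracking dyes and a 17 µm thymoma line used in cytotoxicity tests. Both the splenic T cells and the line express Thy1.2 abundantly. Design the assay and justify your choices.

Model answer: Species mismatch between antibody and Fc receptor is no concern, since both are murine.

The assay demands complete enclosure of a target. Cells that are readily killed on contact may be too bulky for this, however well they are coated. The thymoma cells exceed the monocytes in diameter, so using them risks scoring an active antibody as inactive.

The precedent is human. HIV-infected CEM-NKr cells can give primary monocytes no measurable uptake, probably because of size, while smaller primary CD4+ T cells succeed and are the default. Findings vary between laboratories, so the mouse line is suspect rather than excluded.

Use negatively selected splenic T cells. Label targets and monocytes with different dyes, coat 30,000 targets for 30 minutes, and add 90,000 monocytes, starting with a three-hour incubation. Subtract the irrelevant IgG2a signal and confirm internalization by imaging. To check the line, test both targets together, and accept its negatives only if it detects the activity seen with splenic cells.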